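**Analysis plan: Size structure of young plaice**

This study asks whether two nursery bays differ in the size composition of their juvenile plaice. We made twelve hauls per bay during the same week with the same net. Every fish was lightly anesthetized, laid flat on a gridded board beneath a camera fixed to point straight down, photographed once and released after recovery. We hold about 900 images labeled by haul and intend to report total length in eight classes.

We will measure each fish from its one photograph and retain all eight classes. Single images underestimate length when the subject can angle toward or away from the lens, as a swimming fish can. Such data call for a search through many frames, or for coarser classes and a warning that sizes run low. Our plaice lay flat on a board facing the camera, so their bodies were already parallel to the image plane. Extra frames would offer no better orientation.

1. We will match every image to its bay and haul, and reconcile image counts with the catch sheets.

2. We will set the scale from the grid and verify it against a second known distance on the board.

3. An observer who does not know the bay will mark the tip of the snout and the end of the tail. Total length in millimeters will be the pixel distance divided by pixels per millimeter.

4. Fish with damaged tails or obscured endpoints will remain in the catch totals, and we will report how many in each bay could not be measured.

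5. A second observer will measure a random tenth of the same images to describe the repeatability of endpoint placement.

6. We will assign lengths to eight classes, with boundaries fixed before the bay labels are revealed. Each proportion will be the class count divided by the number measured in that bay.

7. We will calculate differences between bays in class proportions and mean length. We will obtain 95% intervals by resampling whole hauls within each bay, since fish caught together may be similar.

8. We will plot both distributions and interpret them directly as the sizes available to this net during that week. A concentration in the lower classes will be taken to mean that the catch contained many small fish.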